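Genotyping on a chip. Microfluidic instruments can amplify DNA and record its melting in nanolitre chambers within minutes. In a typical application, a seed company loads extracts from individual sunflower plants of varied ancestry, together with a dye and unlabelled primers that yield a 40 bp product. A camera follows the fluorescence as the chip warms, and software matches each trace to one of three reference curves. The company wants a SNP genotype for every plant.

Choosing the nearest reference can conceal errors on a chip, just as in tubes. A mismatch beneath even a primer's 5' end may delay one allele, shifting a heterozygote toward the perfectly matched allele's homozygote. This effect is sparsely documented, so test each assay on about two dozen diverse plants. If a second heterozygote shape persists on repetition, withhold those calls. Use flanking primers to sequence some 500 bp from both heterozygote types and a homozygote, since the short product retains only the primers' own bases at those sites. Replace any assay whose binding sites vary.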